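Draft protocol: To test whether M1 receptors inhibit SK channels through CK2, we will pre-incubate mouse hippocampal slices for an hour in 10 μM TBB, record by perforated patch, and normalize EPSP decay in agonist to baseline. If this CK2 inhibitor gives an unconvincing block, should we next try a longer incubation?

Comments: Washout of signalling proteins is the usual worry, but perforated patch retains them. However, many processes shape this readout, and a blocker touching two gets both effects assigned to one. The transporter inhibitor S0859, for instance, also blocks GABA-A receptors, confounding measurements of neural activity. Here, a more convincing block might only mean an EPSP too prolonged to lengthen further.

In rats, CK2 inhibitors can slow decay even with SK blocked. Normalizing conceals this, so in TBB the agonist can look ineffective while still inhibiting SK. Findings vary between labs, so check in mice before incubating longer.

1. Apply TBB for 20–30 minutes after blocking SK with apamin. Further slowing makes the decay test inconclusive.
2. In TTX and XE-991, measure tail currents after 100 ms steps from −50 to +10 mV.
3. Record baseline, agonist, then 100 nM apamin, and compare the apamin-sensitive fraction remaining between TBB and vehicle.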